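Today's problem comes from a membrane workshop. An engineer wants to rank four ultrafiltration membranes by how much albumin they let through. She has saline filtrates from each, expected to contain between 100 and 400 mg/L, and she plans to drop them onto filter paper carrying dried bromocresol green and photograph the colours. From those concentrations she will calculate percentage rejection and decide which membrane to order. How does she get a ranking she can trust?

Her ranking depends on calibration slope, because a shallow line turns camera noise into large concentration errors. You might borrow the solution recipe near pH 4, but on paper that can sacrifice half to two thirds of the slope. She should start with 2.5 mM dye in 10 mM citrate at pH 5. Stronger buffer can flatten or bend the line. Because evidence is limited, she should calibrate in triplicate at pH 4, 5 and 6, read red intensity after 15 minutes, and take the steepest line covering her range. Rejection is then 100 × (1 − filtrate concentration/feed concentration).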